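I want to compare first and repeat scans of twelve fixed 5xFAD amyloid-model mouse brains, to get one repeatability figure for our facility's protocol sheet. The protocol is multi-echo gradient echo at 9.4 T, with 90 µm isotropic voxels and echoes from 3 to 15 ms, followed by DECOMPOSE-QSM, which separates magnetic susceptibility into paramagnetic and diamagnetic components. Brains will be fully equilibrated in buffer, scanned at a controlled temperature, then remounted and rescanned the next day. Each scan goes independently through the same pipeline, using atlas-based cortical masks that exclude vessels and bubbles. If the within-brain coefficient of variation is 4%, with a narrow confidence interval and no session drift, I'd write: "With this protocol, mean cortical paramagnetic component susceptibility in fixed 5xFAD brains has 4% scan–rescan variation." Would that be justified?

The quantity being compared is a model-derived cortical average, fitted from the way signal magnitude and phase evolve across echoes. Its coefficient of variation records how closely that average recurs in the same brain, so my concern is whether 4% could look better than what a user of the protocol would experience.

The short echo train is the first candidate, since DECOMPOSE needs enough signal evolution to separate its components. However, susceptibility-induced phase scales with field strength, and 15 ms at 9.4 T corresponds to about 47 ms at 3 T. A shift of 0.02 ppm accumulates roughly 0.75 radians by the last echo, so there is little reason to expect a fit that merely returns its starting values.

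The separation could still be biased. Iron and diamagnetic amyloid can share a 90 µm voxel, fixation alters relaxation, and regularization can stabilize an inaccurate estimate. A consistent error would repeat well, and a real change in iron might register only weakly. That would matter for a claim about accuracy or sensitivity to pathology, but the sentence makes neither. Likewise, averaging over the cortex hides voxel-level noise, but the sentence explicitly describes the cortical mean.

Could the two scans agree because they share something that routine scans would not? Remounting on another day exposes the measurement to fresh positioning and field conditions, and independent processing includes registration and masking variability. Buffer equilibration and temperature control address washout and the temperature dependence of paramagnetism, while a systematic overnight change would appear as session drift. Bubbles can disturb the field beyond their masked boundaries, but any resulting variation between mounts is counted in the figure, as it should be.

Twelve pairs is a modest sample, although the statement is already conditional on a narrow confidence interval. It is also confined to the protocol, tissue and summary measure actually tested. If the results come out as described, the sentence is justified, and I would put it on the protocol sheet as written.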